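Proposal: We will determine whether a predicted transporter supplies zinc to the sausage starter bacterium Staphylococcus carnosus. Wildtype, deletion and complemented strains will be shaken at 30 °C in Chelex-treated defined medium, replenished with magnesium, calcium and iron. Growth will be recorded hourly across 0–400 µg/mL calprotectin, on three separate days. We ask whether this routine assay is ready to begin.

Review: The treatment is broader than the hypothesis, since it deprives cells of more than the nutrient under test. An organism that lacks a second essential performs badly however sound its other equipment. Nematode larvae offer a warning: a modest cut in heat-killed food can arrest them, probably because heating has already depleted something they need.

Here Chelex lowers manganese beforehand, and calprotectin then binds it as well as zinc. All three strains might fail together, making the transporter seem dispensable. This can happen in Acinetobacter, but laboratories disagree, and for your species it is only a suspicion.

Please revise before starting. Plan the main series around excess manganese, initially 25 µM final, with zinc omitted. Your highest calprotectin dose binds about 17 µM. Pilot that medium against neither metal, 25 µM zinc alone and both, including calprotectin-free wells to establish manganese tolerance. If my concern applies, the deletion strain should trail the other two most clearly with manganese alone.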